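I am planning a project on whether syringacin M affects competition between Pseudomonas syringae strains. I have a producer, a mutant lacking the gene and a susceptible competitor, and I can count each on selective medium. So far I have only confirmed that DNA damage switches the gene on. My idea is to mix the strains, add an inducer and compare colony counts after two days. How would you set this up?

Build the experiment around getting the protein out of the cells. An inducer can raise transcription greatly without producing any suppression, probably because this bacteriocin has no known lysis partner and stays inside. Drying induces only weakly, but it kills most producers and liberates the protein. The effect then shows as the survivors multiply.

**First, grow the strains together.** Bring washed overnight cultures to OD600 0.01. Prepare 1:1 mixtures of competitor with producer and competitor with mutant. Pipette 5 µL onto 6 mm filter discs resting on King's B with a 0.5% agar overlay, including 1 mm-scale spacing or more between discs so that they never touch. The overlay should contain 1 mM CaCl₂ to boost activity. Give them 16 hours at 28°C.

**Next, dry them together.** Lift the discs into an empty, uncovered dish and seal it in a larger container with saturated MgCl₂ (about 33% relative humidity) for 4 hours at room temperature. Reserve undried controls for each mixture, and count extra discs on either side of this step.

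**Then let them recover.** Place the unrinsed discs on new calcium overlay plates at 28°C. Count both strains selectively 48 hours after the original spotting. Stopping straight after drying can miss the effect.

**Finally, compare the mixtures.** Suppression equals log10(competitor CFU with mutant / competitor CFU with producer). It should be positive after drying and recovery, and close to zero in the controls. Simply comparing dried with undried discs would confuse bacteriocin killing with death from water loss.

Expect to lose about 99% of producers, and change the drying time if you are far from that. Confirm that producer and mutant rebound alike. If nothing is suppressed, look for tagged bacteriocin by immunoblotting cell-free washes from dried and undried discs, since RNA cannot show release.

This approach rests on a single strain pair, and the evidence for release involves plasmid-expressed protein. Drying might also concentrate the bacteriocin or improve its uptake.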